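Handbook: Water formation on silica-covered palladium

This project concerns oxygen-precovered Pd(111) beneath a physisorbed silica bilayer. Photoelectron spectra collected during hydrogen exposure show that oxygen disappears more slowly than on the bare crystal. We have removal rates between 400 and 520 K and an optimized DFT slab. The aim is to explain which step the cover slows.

The bilayer's lateral position is unknown and can move a barrier by roughly 0.7 eV, so one pathway may mislead.

1. Make two series from the optimized slab. Relax the film fully in one, noting how far it slides. Fix every film atom's starting x and y in the other. These represent free sliding and firm anchoring.
2. Always relax film heights, adsorbates and upper palladium layers, since a frozen cover probably overstates repulsion.
3. Run nudged elastic bands at each step's relevant coverage, also on bare palladium for reference. Include hydrogen entry and water escape through both silica layers, because endpoints conceal those barriers.
4. Calculate k = (k_BT/h) exp(−ΔG‡/k_BT), adding site area and pressure factors. Solve each series separately, since mixed energies describe neither case.
5. Scale each step's forward and reverse constants together, preserving equilibrium, and watch the oxygen removal rate. A large barrier disagreement may be harmless if entry controls that rate.
6. Compare with the measured rates and their temperature dependence. Accept what both models support, and report ranges elsewhere.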